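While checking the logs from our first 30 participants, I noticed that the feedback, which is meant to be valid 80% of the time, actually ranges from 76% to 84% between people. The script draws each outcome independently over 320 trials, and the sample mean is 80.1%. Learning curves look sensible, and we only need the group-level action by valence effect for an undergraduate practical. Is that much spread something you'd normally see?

Yes, that's just what independent draws should give. With 320 trials at a probability of 0.8, the standard deviation of each person's realised rate is the square root of (0.8 × 0.2 / 320), or about 2.2 percentage points. In a sample of 30, the lowest and highest values typically fall about two standard deviations from the mean, which predicts almost exactly your 76% to 84%. The mean of 80.1% is on target too. As you add participants, expect the occasional person at 74% or 86%.

If you split the logs by cue, the spread will look larger. Assuming four cues with 80 trials each, the standard deviation is about 4.5 points, so some values near 70% or 90% are normal as well. The draws don't systematically favour any condition, so they only add a little noise, which your group analysis already includes in its error term.

I'd keep the script as it is and run the planned two by two repeated measures ANOVA on accuracy, with action and valence as factors. There's no need to exclude anyone or adjust for their feedback rate. For the methods, students can write that feedback was valid with a probability of 0.8, drawn independently on each trial (observed mean 80.1%, range 76% to 84%).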